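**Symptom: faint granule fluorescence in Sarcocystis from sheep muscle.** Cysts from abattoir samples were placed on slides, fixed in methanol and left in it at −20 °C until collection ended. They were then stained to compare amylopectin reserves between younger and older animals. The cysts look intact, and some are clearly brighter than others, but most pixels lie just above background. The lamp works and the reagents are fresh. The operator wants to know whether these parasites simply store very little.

The telling detail is the time spent in cold methanol. Alcohol is often chosen to keep glycogen from dissolving, but granular amylopectin is already insoluble in water. In the related parasite Toxoplasma, this handling mutes periodic acid–Schiff fluorescence while sparing relative trends. Your faint images therefore cannot establish that reserves are small.

**Remedy**

Start with new material. The first two steps matter most.

1. Fix the slides for 30 minutes with 4% paraformaldehyde in phosphate-buffered saline (PBS).
2. Keep them submerged in PBS at 4 °C until you stain.
3. Rinse three times with tap water and oxidize in 0.5% periodic acid for exactly 5 minutes.
4. Add Schiff reagent, diluted 1:10 with tap water, for exactly 10 minutes in the dark. Rinse ten times.
5. Define the cyst boundaries. Fluorescein-labeled Dolichos lectin tolerates this stain, but confirm that it binds your species.
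6. Photograph central optical sections of about 30 random cysts per group in the red channel, at a single exposure that saturates none.
7. Express each intensity bin as a fraction of the cyst's pixels. Begin with 8-bit cutoffs of 10, 25 and 50, adjust them to your histograms and then leave them fixed.

**Confirming the cause**

The methanol effect is known only qualitatively and has no established mechanism. Check it in Sarcocystis by processing half of one preparation each way. To verify specificity, digest an unstained slide overnight at room temperature with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer. It should lose most of its signal relative to a buffer-only slide.

**Preventing a recurrence**

Never merge the old intensities with the new ones. Avoid moving paraformaldehyde-fixed slides into methanol, since that combination is untested. Shelf life in PBS is also unknown, so compare briefly stored and long-stored portions before an extended collection.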